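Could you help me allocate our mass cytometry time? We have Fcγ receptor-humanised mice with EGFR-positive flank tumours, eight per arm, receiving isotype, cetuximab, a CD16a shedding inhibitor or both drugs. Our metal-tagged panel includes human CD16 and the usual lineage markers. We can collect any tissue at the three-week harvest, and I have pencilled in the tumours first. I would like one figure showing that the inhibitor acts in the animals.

A cell's CD16 ion count reflects the receptor left on its surface after synthesis, internalisation and cleavage, just as fluorescence does. Inside tumours, the first two probably matter enough that NK cells and macrophages can lose signal under an effective combination. In circulating NK cells, cetuximab causes a loss that the inhibitor prevents, so give blood the first instrument slot.

1. Confirm that your tagged CD16 clone does not compete with the inhibitor.
2. Lyse red cells from anticoagulated blood and stain promptly in the cold.
3. Gate live CD45⁺CD3⁻NK1.1⁺ singlets without myeloid cells. Keep CD16 out of any clustering that defines NK cells.
4. Set positivity with a metal-minus-one control and plot 100 × CD16a⁺ NK cells / all NK cells per mouse.
5. Establish that cetuximab falls below isotype, then test whether the combination exceeds cetuximab.

That plot is your figure, and low tumour values would not overturn it. The tissue contrast has narrow support, from flow cytometry, so pilot both differences on your instrument before fixing acceptance limits.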